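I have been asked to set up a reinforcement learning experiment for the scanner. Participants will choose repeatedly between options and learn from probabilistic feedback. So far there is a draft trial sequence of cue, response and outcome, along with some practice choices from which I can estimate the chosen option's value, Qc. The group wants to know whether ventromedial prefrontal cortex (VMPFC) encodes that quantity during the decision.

Suppose I regress activity on Qc and get a positive slope. Would I also get one if VMPFC cared only about feeling correct? I would, since confidence climbs with Qc. The draft cannot distinguish those accounts, and I can't recover confidence from accuracy, because equally accurate choices can feel quite different.

So every trial needs a rating before the outcome, giving a 50–100% probability of having chosen the better option. I'll randomise and log the cursor's start so that I can model the movement separately.

The decisive analysis is a single GLM with Qc and confidence both modulating the cue. I must switch off serial orthogonalisation, or whichever comes first will collect their shared variance. Their units differ, so I'll z-score each within participant and run, pooling conditions. From an independent VMPFC mask I'll take both coefficients, test them against zero, and run a paired t-test between them.

Only a surviving Qc effect lets me claim value beyond confidence. I should also check that my learning model reproduces the learning curves, since poor value estimates would hand confidence an unfair win.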